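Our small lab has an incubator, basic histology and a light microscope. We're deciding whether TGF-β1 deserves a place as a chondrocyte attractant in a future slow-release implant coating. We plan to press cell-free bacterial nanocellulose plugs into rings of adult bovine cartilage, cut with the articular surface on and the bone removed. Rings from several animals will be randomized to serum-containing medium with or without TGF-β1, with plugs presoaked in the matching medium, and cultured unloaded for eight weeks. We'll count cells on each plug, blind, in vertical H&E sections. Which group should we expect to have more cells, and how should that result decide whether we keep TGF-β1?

I first need to work out how a cell reaches the plug. With the bone removed there is no marrow supply, so cells must come from the cartilage, mainly its superficial zone and cut faces. Adult chondrocytes are enclosed in dense matrix and have to escape before they can migrate. Nanocellulose is generally too fine a mesh to enter, so I expect mostly surface cells, whose number at eight weeks reflects escape, attachment, division and survival.

Would attraction contribute? Presoaking loads the plug with the same medium that bathes the ring, so any initial gradient towards it should soon disappear. The cartilage then receives TGF-β1 from all sides, whereas a slow-release coating would provide a local source.

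That general exposure could move the count either way. TGF-β1 can promote proliferation in serum, increasing numbers without attracting anything. It also supports matrix synthesis and restrains matrix breakdown, which could keep cells enclosed while untreated explants gradually loosen and release them, though labs have reported mixed results on this effect. Since escape looks like the limiting step, I lean towards more cells on the control plugs, although that is a judgement about competing effects.

Randomization, several animals and blind counting deal with donor variation and observer bias, but cannot separate these mechanisms. A perfectly reproducible reduction could lead me to discard a useful attractant because it preserved the cartilage, and an increase could lead me to keep something that only made cells divide.

So I tentatively expect more cells without TGF-β1, but the risk of misreading either outcome is too high for this count to decide its place. I would base that decision on a short transwell assay with chondrocytes from these animals, comparing TGF-β1 below the membrane with equal concentrations on both sides and with none. That needs only inserts and a collagenase digestion beyond the existing setup, and TGF-β1 would remain a candidate attractant if the gradient beat both controls.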